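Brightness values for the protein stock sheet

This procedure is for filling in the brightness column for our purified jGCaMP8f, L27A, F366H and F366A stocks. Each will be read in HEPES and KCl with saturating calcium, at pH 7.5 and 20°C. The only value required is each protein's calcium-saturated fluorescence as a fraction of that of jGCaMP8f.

1. Use the usual magnesium-free buffer. Magnesium matters when comparing dynamic ranges for cell imaging, because it brightens calcium-free jGCaMP8f. This column concerns only the saturated state, which magnesium leaves unchanged in these four proteins.
2. Dilute each stock to 1 μM, so that concentration differences cannot pass for brightness differences.
3. Confirm the pH after adding calcium, since fluorescence depends on it.
4. Read at identical settings and subtract a buffer blank, so that the signals are comparable.
5. Divide by the jGCaMP8f signal and enter the result without further correction.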